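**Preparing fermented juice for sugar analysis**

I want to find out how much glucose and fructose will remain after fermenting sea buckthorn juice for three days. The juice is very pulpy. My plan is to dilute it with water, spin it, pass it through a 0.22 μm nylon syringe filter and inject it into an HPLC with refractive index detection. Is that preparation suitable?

**Best answer**

Yes. Clearing this juice early is a concern when you measure phenolics or antioxidant activity by a colour reaction. Its Folin values, for instance, come out roughly a fifth to a third lower if the extract is filtered before reacting instead of afterwards.

You are measuring glucose and fructose, which are dissolved and pass through with the liquid. There is no colour reaction, and losing phenolics would not change the sugar concentrations. Pulp would, however, block your column. Dilute, spin, filter and inject as planned.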